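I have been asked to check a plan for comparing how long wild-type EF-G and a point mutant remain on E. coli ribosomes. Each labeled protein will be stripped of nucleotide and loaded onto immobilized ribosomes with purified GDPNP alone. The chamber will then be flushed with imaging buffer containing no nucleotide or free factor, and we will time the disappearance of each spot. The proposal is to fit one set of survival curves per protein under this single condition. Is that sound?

My first question with any GDPNP lifetime is what else the bound factor can see. When GDPNP and GTP are both in solution, raising the analog's share can make EF-G stalls several times longer, probably because escape involves swapping analog for GTP. In that kind of experiment I would want two well-separated ratios before treating the lifetime as a property of the complex.

Here, though, loading uses only GDPNP, and the observation buffer has no nucleotide at all. GTP cannot rescue anything, and there is no ratio to vary. Each spot gives one departure from a preformed complex, so the ordinary survival analysis applies.

These are the steps I would follow.

1. I will load and flush both proteins identically, with the same temperature, buffer and delay before imaging, and count time from the first frame.
2. I will measure the bleaching lifetime with the same dye and illumination. This matters most, because bleaching could make two long-lived complexes look alike. If the dwells approach it, I will first try dimming until it is about ten times the longest expected dwell.
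3. I will keep spots that survive to the end of the movie as censored observations, since dropping them would shorten the estimate.
4. I will fit by maximum likelihood. For a single exponential with negligible bleaching, the lifetime is the total observed bound time, including censored spots, divided by the number of departures. If the survival curve clearly needs a second component, I will add one.
5. I will repeat the measurement in independent chambers and compare the proteins with confidence intervals, stating that the complexes were loaded with GDPNP and observed in nucleotide-free buffer.

The plan is sound. I will approve it with one condition per protein and read a reproducible difference as a difference in how long the two complexes persist in that buffer.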